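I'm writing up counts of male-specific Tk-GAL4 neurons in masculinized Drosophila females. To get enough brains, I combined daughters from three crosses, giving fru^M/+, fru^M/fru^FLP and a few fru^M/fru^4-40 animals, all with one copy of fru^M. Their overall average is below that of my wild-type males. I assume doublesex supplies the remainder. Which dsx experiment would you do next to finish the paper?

I would split that average by complete genotype before starting any dsx work. Sharing one fru^M copy does not make those females equivalent. Specification of these cells is complete over fru^4-40 and incomplete over wild type, so your heterozygotes alone could pull the mean down. The fru^FLP animals belong in a third group, because that knock-in is a hypomorph.

Next, collect more fru^M/fru^4-40 females. Using one reporter throughout, process them with females lacking fru^M and with +/+, +/fru^4-40 and fru^M/fru^4-40 males. Add fru^F/fru^4-40 males if you also claim necessity. Should you need a recombinase, choose Otd-nls:FLPo.

Count per hemibrain, noting weakly labeled cells and confirming identity from FruM staining and projections. Apply ANOVA with Tukey's comparisons, then support the counts with projection volumes from tracings aligned to a standard brain.

I expect the deficiency females to match the males, which would trace your gap to the allele combinations. Turn to dsx if they remain short, as happens with dsx-dependent populations such as P1.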